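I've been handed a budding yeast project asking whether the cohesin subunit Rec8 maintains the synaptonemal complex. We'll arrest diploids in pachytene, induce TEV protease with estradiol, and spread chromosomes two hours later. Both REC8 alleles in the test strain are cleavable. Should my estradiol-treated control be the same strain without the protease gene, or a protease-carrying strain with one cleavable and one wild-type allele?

The second option receives part of the very insult I'm testing. A yardstick that shifts with the treatment shrinks the apparent effect. RNA interference screeners meet this when a supposedly neutral RNA lowers their reporter, possibly by silencing a host gene, and real losses then look like no change.

My heterozygote would have Rec8 cut out of finished complexes. If they weaken, I'll underrate Rec8.

Fly cohesin can behave this way: one allele normally suffices, yet abruptly destroying the other's product gives around half the phenotype. Results differ between labs, so for yeast I can only suspect it. I'll choose the protease-free control, test toxicity by inducing TEV with wild-type Rec8, and check the induced heterozygote, as a partial-loss group, against its own protease-free version.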